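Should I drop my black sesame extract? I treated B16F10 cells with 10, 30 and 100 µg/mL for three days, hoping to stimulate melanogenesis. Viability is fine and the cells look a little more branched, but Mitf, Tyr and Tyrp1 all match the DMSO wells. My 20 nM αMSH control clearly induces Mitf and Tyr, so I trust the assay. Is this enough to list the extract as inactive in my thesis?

For now, write "no induction alone, potentiation untested". Your dishes lack the keratinocytes that feed melanocytes αMSH in skin, so an extract that amplifies this signal has nothing to work on. Your control succeeds because it is the signal. The extra branching is another reason to look again.

Run an αMSH series from 0.02 to 20 nM and pick the highest concentration that leaves transcripts, tyrosinase and melanin unchanged. A reasonable first guess is 0.2 nM. Then repeat your three sesame doses with and without that priming dose, added simultaneously in phenol red-free medium. Include vehicle, priming-only and 20 nM wells, all with equal DMSO.

At 72 hours, calculate 2^(−ΔΔCt) for the combinations **against the priming-only wells**, and test the sesame-by-αMSH interaction in a two-way ANOVA on ΔCt. A dose-dependent rise seen only with priming indicates a potentiator, which you should confirm with tyrosinase and melanin assays in primed cells.

Nobody knows how often this rescues a negative, but it is worth checking before you abandon the extract.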